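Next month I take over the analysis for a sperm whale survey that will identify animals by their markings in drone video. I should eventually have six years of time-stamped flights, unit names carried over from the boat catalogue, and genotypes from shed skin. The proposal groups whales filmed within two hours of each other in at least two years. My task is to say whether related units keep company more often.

I should keep the boat catalogue's names and examine association separately for every year. Filming from above doesn't make the rule count time apart, so it can still hide a merger or subdivision, as it does with Eastern Caribbean photo-identifications. I'll compare same-day identifications within and between the old units, skipping mother–calf pairs, then date mergers and label lasting subsets. A gap won't settle whether whales parted or were simply outside the frame. One related, merging pair could account for most of a weak kinship trend, so I'll rerun the between-unit test without any such pair.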